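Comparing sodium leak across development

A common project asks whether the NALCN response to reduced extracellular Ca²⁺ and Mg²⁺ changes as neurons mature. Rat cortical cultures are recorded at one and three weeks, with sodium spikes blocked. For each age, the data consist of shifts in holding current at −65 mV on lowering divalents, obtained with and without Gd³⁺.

These shifts are net currents. Reduced divalents may also activate a Gd³⁺-sensitive outward current that offsets NALCN near rest, so an age difference could belong to either component. The outward current is unidentified and its generality is uncertain, so each age needs checking.

1. In 1 µM TTX, record 50 ms steps at 10 mV intervals between −100 and −50 mV in all four solutions. Omit leak subtraction and average the last 5 ms.
2. Compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)], using 10 µM Gd³⁺.
3. If D is linear and projects to zero near 0 mV, retain the direct measurement. Reversal far below this indicates contamination.
4. For contaminated responses, confirm that D(V)/V plateaus near −100 mV, where the outward component should be smallest. Without a plateau, the estimate is unresolved.
5. Scale by driving force: ΔI(−65) = 0.65 × D(−100). Tabulate both scaled and net currents.

The scaled value is approximate and is not an upper bound. It presumes ohmic behavior, whereas heterologously expressed NALCN can lose conductance at negative voltages, making the value too small. Conversely, Gd³⁺ is nonselective, and firm attribution requires knockdown or knockout.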